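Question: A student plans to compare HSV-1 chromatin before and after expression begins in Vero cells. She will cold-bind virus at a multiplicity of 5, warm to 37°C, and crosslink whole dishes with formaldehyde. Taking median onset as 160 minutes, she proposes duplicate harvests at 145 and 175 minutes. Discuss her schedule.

Model answer: The schedule brackets an average, assuming that a common beginning produces a common transition time. If intervening steps vary in duration, many individuals cross outside the bracket, and both samples contain both states.

Here the middle half of onsets covers almost an hour, about twice her interval. Over a quarter of cells may already be expressing at the first harvest, and a similar share still silent at the second. Real chromatin changes will be diluted and perhaps dismissed.

Synchronising entry, even nuclear entry, does not synchronise HSV-1 expression, apparently because much variation comes later. She should shift cold-bound cells rapidly to 39°C, which narrows onset most while scarcely moving the median. She should also use a multiplicity near 20, which curtails the early tail although 5 infects almost every cell. With 39°C mocks included, she should measure onset for a native viral gene and place her harvests on either side of that distribution.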